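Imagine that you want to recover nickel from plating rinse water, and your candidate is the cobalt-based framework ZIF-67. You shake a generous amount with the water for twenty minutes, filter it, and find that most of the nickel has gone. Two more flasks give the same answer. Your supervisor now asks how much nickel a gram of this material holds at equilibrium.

You may want to answer, "At least this much." But that assumes the solid stays the same. A framework that transforms in water can give back metal it has already caught. Spare powder transforms too, and your replicates were all stopped at the same moment.

With copper on ZIF-8, uptake can settle a fifth to a quarter below its half-hour value. Findings vary between laboratories, and you cannot borrow that figure for nickel. You have to look.

So take about nine samples over two hours, crowding them early, and more at six and twenty-four hours. Filter each immediately. Plot dissolved nickel. Does it fall and then rise by more than your scatter? That is release, and a pseudo-second-order fit cannot describe it.

Wait until several successive late points agree. Subtract their mean from the starting concentration, multiply by volume, and divide by initial sorbent mass. That is your answer, and any earlier peak is transient. Finally, compare diffraction patterns before and after, and digest the weighed solid to account for nickel and cobalt. Your number may belong to a new material.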